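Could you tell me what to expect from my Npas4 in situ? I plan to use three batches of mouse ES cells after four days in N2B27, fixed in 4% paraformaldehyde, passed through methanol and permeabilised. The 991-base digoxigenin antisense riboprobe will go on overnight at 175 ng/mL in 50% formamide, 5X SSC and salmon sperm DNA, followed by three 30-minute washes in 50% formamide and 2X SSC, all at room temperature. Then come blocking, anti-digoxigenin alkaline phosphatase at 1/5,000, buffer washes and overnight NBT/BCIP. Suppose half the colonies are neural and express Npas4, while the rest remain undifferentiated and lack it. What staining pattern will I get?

Let's follow what can make purple precipitate. NBT/BCIP reports any active alkaline phosphatase, whether it arrived on our antibody or belongs to the cell. Undifferentiated mouse ES cells are rich in this enzyme, so much so that it is a routine stain for them, and it develops within minutes to an hour after brief fixation.

What in our protocol would remove it? Paraformaldehyde, methanol and formamide may reduce its activity, but we cannot count on them to abolish it. A conventional in situ spends the night at about 65°C, which largely destroys the endogenous enzyme. Ours stays at room temperature and includes no levamisole. With overnight development, even a small surviving fraction is enough, and it sits in precisely the colonies that lack Npas4.

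Next we look at probe specificity. A 991-base RNA duplex in 50% formamide and 2X SSC melts at roughly 80 to 90°C. We are washing about 60 degrees below that, with no RNase step, so partial matches to abundant RNAs can persist. Salmon sperm DNA and longer washing won't replace that missing stringency, and we should expect background in both colony types. Antibody sticking is a lesser worry with blocking and a 1/5,000 dilution.

So we will most likely see staining in nearly all colonies, with the undifferentiated ones as dark as the neural ones or darker. The true half-positive pattern will be obscured and may even look reversed.

To recover it, we should hybridise and wash at about 60 to 65°C, add a warm 0.2X SSC wash, and include roughly 1 to 2 mM levamisole during development, which inhibits the cells' enzyme while sparing the intestinal enzyme on the antibody. A well with neither probe nor antibody will test endogenous activity, a sense probe will test nonspecific binding, and Sox1 or Oct4 staining will identify the colonies.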